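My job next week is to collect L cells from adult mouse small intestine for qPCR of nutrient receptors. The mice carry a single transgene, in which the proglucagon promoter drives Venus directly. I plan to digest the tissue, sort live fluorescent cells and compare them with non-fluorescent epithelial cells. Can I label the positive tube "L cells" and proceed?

What makes these cells fluorescent? If it were constitutive BAC proglucagon-Cre switching on a reporter, I would have extra work. In mouse small intestine, that driver marks GLP-1-negative mesenchymal cells in the villus core as well as L cells. Recombination is permanent and passes to daughter cells, so a cell can glow without making any proglucagon. I would then need adult sections stained for reporter and GLP-1, with the lamina propria scored separately.

These mice have no Cre, though. Venus comes straight from the promoter and reflects current or recent expression, and this reporter does not label the mesenchyme. Any stromal cells released by the digest will fall outside a properly set Venus gate. There is no reason to add a stromal staining series.

The ordinary sorting controls will do. I'll set the fluorescence threshold with tissue from a non-transgenic mouse, exclude debris, doublets and dead cells, and collect into lysis buffer. I'll treat the Venus-positive fraction as L cells and book the sorter.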